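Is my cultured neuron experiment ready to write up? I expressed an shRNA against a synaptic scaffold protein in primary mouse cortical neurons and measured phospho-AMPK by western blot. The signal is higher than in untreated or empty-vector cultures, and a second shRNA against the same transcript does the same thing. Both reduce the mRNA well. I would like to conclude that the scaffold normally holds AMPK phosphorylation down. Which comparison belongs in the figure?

Express a non-targeting shRNA from the same vector, at the same dose, and make that your reference. Empty vector produces no hairpin, so your present comparison mixes scaffold loss with hairpin expression. Both shRNAs could share a general response, however good the knockdown.

In flies, driving a targetless hairpin in neurons can push head phospho-AMPK to around two or three times baseline. The evidence is slim, the mechanism is unsettled, and it does not establish that mouse cultures behave likewise. You can check by dividing your non-targeting signal by your empty-vector signal.

Include two or three shRNAs against genes with no expected AMPK connection. Culture all conditions side by side, and measure phospho-AMPK, total AMPK and a loading control on the same gels. Plot normalized scaffold knockdown divided by non-targeting, with a direct test and confidence interval across independent preparations.

If your shRNAs sit among the control hairpins, the question remains open. If they sit well above, confirm by adding back an shRNA-resistant scaffold while the hairpin is still expressed.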